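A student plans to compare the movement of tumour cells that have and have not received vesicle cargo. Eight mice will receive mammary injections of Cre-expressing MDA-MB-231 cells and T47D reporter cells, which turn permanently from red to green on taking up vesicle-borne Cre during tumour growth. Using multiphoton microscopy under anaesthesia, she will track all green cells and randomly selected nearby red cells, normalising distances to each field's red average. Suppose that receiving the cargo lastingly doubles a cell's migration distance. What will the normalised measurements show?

I'll follow the cargo from the donor to the final ratio. Vesicles leave the MDA-MB-231 cells, and many are cleared or degraded after uptake. Some deliver their contents to a T47D cell's cytosol, and Cre then switches the reporter. Leftover red protein fades over days, so a recent recipient may show both colours, but it is still recognisably green. Because both the label and the supposed effect last, cells that switched well before imaging should still be fast when tracked.

What gets left behind? Some cells may receive active cargo without recombining, or may not have turned green yet, and they enter the red average. If a tenth of the red neighbours were such recipients, the denominator would rise to 1.1 and the ratio would be about 1.8. Erasing most of the difference would require most red cells to have received an effective dose without switching. Since Cre and the other cargo share the inefficient step of cytosolic delivery, I expect modest dilution at most.

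Could already fast cells collect more vesicles and so be preferentially labelled? That would inflate the ratio, but only if baseline speed strongly determined delivery. T47D cells move slowly, and their exposure should depend mainly on donor proximity and vesicle transport. Comparing nearby cells largely matches those conditions, and nothing here suggests strong selection for speed.

Finally, each distance is divided by its field's red average. That removes shared proportional effects of location and anaesthesia while preserving the green-to-red difference, and choosing red cells randomly avoids favouring conspicuous movers.

I expect the red cells to average 1, by construction, and the green cells to average about 2, perhaps slightly less. Individual distances will overlap considerably, but the doubling should be visible across the mice.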